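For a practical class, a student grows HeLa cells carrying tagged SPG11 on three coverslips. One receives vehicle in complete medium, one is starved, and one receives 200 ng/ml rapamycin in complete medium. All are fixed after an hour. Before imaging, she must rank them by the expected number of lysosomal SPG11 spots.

The telling detail is that rapamycin leaves inhibited mTORC1 sitting on lysosomes.

**What ranking should she predict?** Starved cells come first, vehicle second and rapamycin last, because the drug removes even basal AP-5/SPG11/SPG15.

**Why don't the two treatments agree, when both suppress mTORC1?** Starvation releases the kinase, whereas rapamycin traps it where it may block other Rag-dependent proteins. Its location can matter more than its activity.

**How can she check?** She should co-stain mTOR and LAMP1, expecting overlap to persist with rapamycin and fade with starvation. That would fit competition, which remains unproven.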